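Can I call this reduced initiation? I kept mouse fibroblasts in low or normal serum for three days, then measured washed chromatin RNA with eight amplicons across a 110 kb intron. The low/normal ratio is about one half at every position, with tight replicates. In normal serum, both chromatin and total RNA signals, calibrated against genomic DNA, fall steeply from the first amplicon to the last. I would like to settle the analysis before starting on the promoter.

Yes, reduced productive initiation is the right reading.

A flat ratio can mislead when excised introns stay on chromatin and are degraded slowly from their 5' ends. Their remains fill in the 3' end of the profile and level it, so faster splicing lowers every amplicon by the same factor. Your calibrated control profiles fall steeply, as expected for a long mammalian intron. The total RNA decline implies that lariat degradation outpaces elongation, and the chromatin decline shows that the gradient has survived. You can use the ordinary analysis without fitting retention.

1. Confirm that the controls without reverse transcriptase are clean, that the weak 3' signals are within the quantitative range, and that your normalizer is unaffected by serum.

2. Calculate the low/normal ratio at each amplicon in each biological replicate. Fit log ratio against position for each replicate, and check that the mean slope has a narrow interval around zero.

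3. Interpret the shape with S(x) = F × [(L − x)/v + 1/ks]. Here x is position, L is intron length, F is productive initiation rate, v is elongation speed and ks is processing rate. Changing F scales all positions equally. Faster splicing would lower the ratio most at the 3' end, where waiting to be spliced accounts for most of the signal. Faster elongation would lower it most at the 5' end.

4. With no slope, average the log ratios within each replicate, then calculate the fold change and its interval across replicates. Amplicons from one RNA preparation are not independent samples.

This reading assumes steady state, which is reasonable after three days, and little termination within the intron. Report that productive initiation roughly halved, bearing in mind that this counts polymerases that get past the promoter-proximal pause, and go on to your promoter experiments.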